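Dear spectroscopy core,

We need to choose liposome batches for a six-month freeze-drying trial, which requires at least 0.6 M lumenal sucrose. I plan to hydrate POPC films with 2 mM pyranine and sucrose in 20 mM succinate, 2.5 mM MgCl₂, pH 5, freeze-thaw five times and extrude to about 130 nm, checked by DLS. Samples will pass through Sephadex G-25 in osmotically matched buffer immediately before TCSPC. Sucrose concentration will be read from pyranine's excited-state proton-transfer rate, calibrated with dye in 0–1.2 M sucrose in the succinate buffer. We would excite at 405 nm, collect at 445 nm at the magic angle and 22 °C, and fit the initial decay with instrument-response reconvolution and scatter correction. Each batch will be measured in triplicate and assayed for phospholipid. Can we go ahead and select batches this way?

Pyranine reports how readily its immediate surroundings accept a proton. Sucrose slows that transfer, so we need to ask whether anything else inside a liposome slows it relative to our calibration solution.

Several concerns fall away. At pH 5 the ground-state dye is protonated, making our wavelengths appropriate. Succinate can accept protons, but it is matched in the standards. Gel filtration removes external dye, osmotic matching limits volume changes, and reconvolution with scatter correction addresses the fast decay. At 2 mM, dye molecules are roughly 9 nm apart, so strong self-quenching is unlikely.

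The membrane is harder to dismiss, because our standards contain none. With a lumenal radius of roughly 60 nm and about 0.65 square nanometres per lipid, the trapped dye faces roughly 130 mM of inner-leaflet lipid. Even weak association could therefore put a substantial fraction at the surface. Pyranine is very water-soluble, but POPC has no net negative charge to repel it, and adsorbed magnesium can make the surface more attractive to this multiply charged anion. Our modest ionic strength provides only partial screening.

Dye among the headgroups would meet slower, less available water and hold its proton longer, just as it does in concentrated sucrose. Fitting the initial decay would still mix free and bound populations. We could therefore overestimate sucrose and pass batches below 0.6 M. Triplicates would reproduce that bias, and neither DLS nor the phospholipid assay would expose it.

I think membrane association is a credible risk, though I am unsure of its size, so we should make one change before selecting batches. We should calibrate in matching POPC vesicles of known lumenal sucrose, including sucrose-free vesicles and loadings around 0.6 M, with those loadings established by chemical sucrose assay and trapped-volume measurement. If that curve clearly resolves the threshold, we can select by TCSPC against it. If it does not, the same direct assay should decide which batches enter the trial.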